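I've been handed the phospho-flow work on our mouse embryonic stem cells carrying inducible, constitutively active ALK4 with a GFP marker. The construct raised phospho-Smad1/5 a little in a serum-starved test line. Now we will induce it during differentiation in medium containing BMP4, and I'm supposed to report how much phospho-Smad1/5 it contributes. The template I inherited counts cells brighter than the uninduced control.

That gate only looks upward, and these cells have signal to lose. ALK4 uses ACVR2A and ACVR2B, which BMP receptors also use. Excess ALK4 could occupy them, a cost that starved cells would barely show.

So I need two predictions, since measured signal equals surviving BMP signal plus direct ALK4 output. The first term shrinks if type II receptors are limiting. The second may be tiny if Smad2/3, the preferred substrates, keep the kinase busy. My induced cells could well get dimmer.

I'll compare whole distributions across GFP bins, with and without BMP4. Uninduced cells mixed into each tube will control for staining, and BMPR1A knockdown will show what loss looks like.

If the signal drops, my key experiment is to co-express ACVR2A, alongside ACVR2A alone. Recovery or overshoot would fit titration, though extra partner might simply strengthen ALK4 itself. I don't know that the partner is scarce here, and BMPR2 could cushion the loss, so I'll look hardest at the highest expressers.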